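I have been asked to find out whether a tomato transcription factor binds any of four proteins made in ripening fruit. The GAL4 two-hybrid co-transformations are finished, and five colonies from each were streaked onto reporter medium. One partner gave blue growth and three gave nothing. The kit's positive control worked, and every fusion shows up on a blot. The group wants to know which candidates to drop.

I cannot drop any yet. A real interaction may activate reporters in just 5–20% of co-transformants, and at 5%, five colonies all fail with probability 0.95^5, or 77%. Neither the blot nor the kit control would warn me, and pooling would hide the responding fraction. I will patch 100 colonies separately per pair and per empty-vector control, then compare the fractions that grow and turn blue. An excess that returns after a fresh transformation counts, even if most patches fail. Evidence for this behaviour is narrow, so my counts must show whether it applies here.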